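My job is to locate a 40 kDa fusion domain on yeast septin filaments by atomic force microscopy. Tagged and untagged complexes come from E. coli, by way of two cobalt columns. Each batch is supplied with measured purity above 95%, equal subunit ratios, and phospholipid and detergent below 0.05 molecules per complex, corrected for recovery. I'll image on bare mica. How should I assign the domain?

Picking out a knob that one construct has and another lacks is identification by shape, which can confuse a domain with material stuck to it. Septins can apparently bring bacterial lipid through detergent lysis, salt washes and both columns. It can repeat along the filament and vanish with a deletion, so images alone would leave me unsure.

For that to happen here, there would have to be enough lipid to build the knobs. Each would take many molecules, and both batches have less than one per twenty complexes. The same goes for detergent. Neither could decorate every repeat.

So the ordinary comparison will do. I'll image both constructs under matched conditions and look for an extra periodic feature with a fixed volume. At 1.2 nm³ per kDa, I expect about 48 nm³ per copy, allowing for tip broadening, and I'll assign such a feature to the fusion domain.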